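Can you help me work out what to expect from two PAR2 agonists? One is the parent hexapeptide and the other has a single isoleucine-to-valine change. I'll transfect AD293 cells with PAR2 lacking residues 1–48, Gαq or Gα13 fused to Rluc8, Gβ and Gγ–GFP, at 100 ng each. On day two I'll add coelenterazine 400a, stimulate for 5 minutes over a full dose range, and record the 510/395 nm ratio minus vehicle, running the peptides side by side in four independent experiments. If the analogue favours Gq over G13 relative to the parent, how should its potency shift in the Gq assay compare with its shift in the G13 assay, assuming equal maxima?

Your ratio reports how close Rluc8 on Gα is to GFP on Gγ, so it falls when the heterotrimer separates or rearranges. The measured EC50 therefore reflects peptide binding, receptor coupling and the properties of each sensor.

That raises the possibility that tag position or sensor sensitivity could mimic a G protein preference. The Gq and G13 sensors may well give different windows and potencies for the same peptide. However, both peptides act through the same sensor in each assay, so those differences largely cancel when you compare analogue with parent. To create false bias, a tag would have to discriminate between the receptor states stabilised by two nearly identical peptides, which is possible but unlikely to dominate. If there were no bias, you would see about the same fold shift in both assays, even with quite different absolute EC50 values.

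Native PAR2 in AD293 cells could also contribute, but it would need to supply a substantial share of the signal to distort the shifts. The overexpressed receptor should dominate, and wells without receptor plasmid would confirm that. Your truncation also removes the tethered ligand, so stray proteolysis should not supply a competing agonist through the transfected receptor.

If the analogue favours Gq, its potency shift should be more favourable in the Gq assay, meaning a smaller rightward shift than in G13, a larger leftward shift, or a gain in Gq alongside a loss in G13. With equal maxima and similar slopes, calculate EC50(analogue)/EC50(parent) for each pathway, then divide the G13 ratio by the Gq ratio. A value above one indicates Gq bias. For illustration, a twofold loss at Gq and a tenfold loss at G13 gives fivefold bias, or 0.7 log units. Calculate this on the log scale within each experiment and report it as bias relative to the parent at five minutes.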